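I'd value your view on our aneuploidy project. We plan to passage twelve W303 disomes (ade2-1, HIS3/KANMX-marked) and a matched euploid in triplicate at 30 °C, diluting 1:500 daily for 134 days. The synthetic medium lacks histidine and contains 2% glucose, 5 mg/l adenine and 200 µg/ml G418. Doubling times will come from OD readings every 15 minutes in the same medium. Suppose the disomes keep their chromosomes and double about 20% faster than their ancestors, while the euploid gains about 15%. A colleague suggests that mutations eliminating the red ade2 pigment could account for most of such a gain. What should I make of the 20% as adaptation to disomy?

I wouldn't read the 20% as adaptation to disomy. The euploid gains 15% with no extra chromosome, so most of it is probably adaptation to your culture conditions, and even the remaining five points are only a candidate.

Could your colleague's mechanism be big enough? It needs the cells to run short of adenine, and at 5 mg/l, a quarter or less of the usual supplement, they should do so every day. The purine pathway then runs up to the ade2 block and accumulates the harmful precursor of the red pigment. Inactivating an upstream gene such as ADE4, ADE6 or ADE8 prevents that. This is a large mutational target, and roughly 1,200 generations gives white mutants ample time to take over in both groups. How much they shorten your measured doubling time is less certain, because their advantage should be greatest as adenine runs out.

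Subtracting the euploid's gain helps, but slower strains often gain more from the same beneficial mutation, so five extra points could arise without anything specific to disomy. With only three euploid lines, that difference could also be scatter.

I would repair ADE2 before starting, or supply enough adenine to last the whole cycle, around 100 mg/l. For existing populations, plate on low adenine, look for white colonies that aren't petites, and sequence the ADE genes. Evidence for adaptation to disomy would be a reconstructed mutation that clearly helps the disome more than the euploid when adenine is plentiful.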